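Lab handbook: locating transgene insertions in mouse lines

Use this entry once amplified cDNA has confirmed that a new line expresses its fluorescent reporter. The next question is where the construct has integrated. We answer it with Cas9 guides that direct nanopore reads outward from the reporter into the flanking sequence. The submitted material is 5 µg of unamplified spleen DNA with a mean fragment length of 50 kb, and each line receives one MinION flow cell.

1. Estimate the ends in the input, because their abundance determines the preparation. With short amplified cDNA, numerous 3′ hydroxyls outlast phosphatase and apparently drag adapters into the pores, so that material needs terminal transferase and ddGTP first. Here, 3 × 5 µg ÷ 50 kb gives only 0.3 pmol of ends. Follow the standard genomic procedure without blocking.
2. Dephosphorylate the DNA to discourage existing breaks from producing reads. Mix gently, since shearing creates new ends and shortens the flanks you need.
3. Heat-inactivate the phosphatase so that the coming cuts keep their phosphates.
4. Cut with the Cas9-guide complexes and dA-tail. Orient guides with the PAM side toward the flank, because Cas9 tends to remain on the other side.
5. Ligate adapters, bead-clean to remove those left free, and load according to the kit instructions.
6. Align reads to both the construct and the mouse genome. Accept an insertion site when several independent reads share the junction, since a lone read could be a ligation artefact.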